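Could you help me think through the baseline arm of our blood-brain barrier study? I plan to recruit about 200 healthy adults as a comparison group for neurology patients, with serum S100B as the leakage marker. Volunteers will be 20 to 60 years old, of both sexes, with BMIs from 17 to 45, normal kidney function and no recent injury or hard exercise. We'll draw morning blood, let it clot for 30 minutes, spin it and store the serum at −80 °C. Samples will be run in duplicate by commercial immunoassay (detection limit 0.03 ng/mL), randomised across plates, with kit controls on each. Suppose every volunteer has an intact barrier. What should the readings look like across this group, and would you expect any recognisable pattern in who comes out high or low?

The assay responds to S100B in serum, whatever tissue released it. Even with intact barriers, normal turnover supplies a little, so we should expect a low background.

The obvious competing source is fat, since adipocytes contain S100B and your BMI range is wide. However, tissue content is not the same as release. The protein is mostly intracellular, escapes most readily with injury or strong lipolysis, and is cleared quickly by the kidneys. Blood volume also rises with body size. To turn this into a body-fat test, adipose release would have to dominate the baseline and lift heavier volunteers well beyond the ordinary scatter. In rested, uninjured people with normal kidneys, a small contribution is more likely, perhaps showing at the highest BMIs.

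The assay floor could also hide patterns. Healthy values lie close to 0.03 ng/mL, so small differences will be imprecise and some samples will be undetectable. That limits ranking of volunteers, but would not conceal a severalfold rise in patients. Treat those samples as below the limit, not as zero.

I would expect a low, right-skewed distribution, roughly 0.03 to 0.12 ng/mL depending on the kit, with some below detection and a few higher. High and low readers should be largely intermixed, with little dependence on sex or adult age and at most a weak BMI trend. Healthy values can run higher in people with darker skin, so recruit from the same population as your patients. Your baseline arm is reasonable as planned.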